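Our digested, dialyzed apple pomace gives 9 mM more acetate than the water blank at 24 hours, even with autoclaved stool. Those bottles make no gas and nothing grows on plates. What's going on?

The acetate is almost certainly nonmicrobial, and my best bet is carryover with the digest, since even thorough dialysis can leave small acids behind. Look for acetate buffer in the digestion, particularly at an amyloglucosidase step, or acetic acid used to adjust pH. Thick pomace dialyzes slowly, and a water blank won't correct for what it retains. The pomace itself may also contain acetate if it soured before drying.

The other candidate is release of acetyl groups from pectin and hemicellulose, promoted by heat, alkali or esterases in the enzyme preparations. However, 9 mM is 0.54 g/L, or over 5% of the substrate at a 10 g/L loading, which is too much for that alone.

To separate them, measure acetate in the digest supernatant, then in pomace plus sterile medium without stool at 0 and 24 hours. Sample before and after any autoclaving too. If carryover explains it all, the digest concentration times its volume fraction in the culture should be about 9 mM.

If it is there from the start, switch to an acetate-free buffer and dialyze against about 100 volumes of cold water, changing it until acetate in the retentate is negligible or stops falling. If it rises with heating or incubation, avoid autoclaving the pomace and check for alkaline pH. If neither fix helps, confirm the peak with an enzymatic acetate assay.

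For your existing data, subtracting the matched autoclaved-stool values is a reasonable correction. Next time, include time-zero samples and a blank taken through digestion and dialysis, and report each bottle's change from its own baseline, minus the blank's change.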